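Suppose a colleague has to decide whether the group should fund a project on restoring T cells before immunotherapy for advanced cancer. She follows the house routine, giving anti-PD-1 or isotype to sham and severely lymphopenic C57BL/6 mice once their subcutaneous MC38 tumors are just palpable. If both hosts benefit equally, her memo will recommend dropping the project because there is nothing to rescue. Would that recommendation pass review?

It would not. Tumors this small can respond despite severe lymphopenia, yet equally depleted mice miss the benefit of anti-PD-1 when advanced tumors get chemoradiotherapy first. Her assay could conceal the very deficit the project would repair.

Because laboratories get different results with larger tumors, she should test several sizes in intact mice, including 100–200 mm³, then compare hosts at the largest that responds. If advanced tumors are unresponsive even in controls, she should add chemoradiotherapy beforehand and write the memo about that regimen alone. Hold the funding decision until she has a more demanding comparison.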